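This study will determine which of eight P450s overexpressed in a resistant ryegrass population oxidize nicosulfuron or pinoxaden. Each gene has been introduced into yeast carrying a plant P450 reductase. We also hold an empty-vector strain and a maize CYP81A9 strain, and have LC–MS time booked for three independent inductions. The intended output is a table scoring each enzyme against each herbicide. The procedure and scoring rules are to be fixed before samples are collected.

We will start with microsomes and retest pinoxaden negatives in living cultures before scoring them. One format would be simpler, but cells can miss nicosulfuron oxidation and microsomes can miss pinoxaden oxidation.

Each 100 µL reaction will contain 250 µg microsomal protein, 200 µM herbicide and 1 mM NADPH in 50 mM Tris-HCl, pH 7.5. After 20 minutes at 28 °C, or up to 120 for weak activity, we will add one volume of acetonitrile:hydrochloric acid (99:1), centrifuge and analyze promptly. A positive must exceed empty-vector and no-NADPH backgrounds and be confirmed by accurate mass and fragmentation.

Nicosulfuron negatives will count only if CYP81A9 yields the hydroxylated product at m/z 427 in that run. This result will not validate pinoxaden negatives, for which we will seek a known pinoxaden oxidizer to run in both formats.

For the retest, induced candidate and empty-vector cultures will receive pinoxaden for 24 hours, and their supernatants will be compared by LC–MS. Confirmed product in either format will count as activity. Blanks lacking a working control on that herbicide will be scored unresolved, regardless of expression.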